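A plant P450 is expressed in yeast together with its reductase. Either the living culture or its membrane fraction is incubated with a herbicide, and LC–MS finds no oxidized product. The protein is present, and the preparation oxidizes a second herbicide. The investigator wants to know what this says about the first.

Product equals average rate multiplied by time, and rate depends on substrate reaching the enzyme. Cells allow long exposure but may restrict entry, whereas microsomes allow direct but brief exposure. This plausibly explains, without proving, why cells can miss nicosulfuron oxidation and microsomes can miss pinoxaden or clodinafop oxidation.

Detection thus depends on format and substrate together, so neither expression nor another herbicide validates a blank. Run a positive control on the same substrate. Begin nicosulfuron work with microsomes plus NADPH. Where microsomes are unvalidated, follow negatives with 24-hour whole-cell feeding against empty-vector yeast.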